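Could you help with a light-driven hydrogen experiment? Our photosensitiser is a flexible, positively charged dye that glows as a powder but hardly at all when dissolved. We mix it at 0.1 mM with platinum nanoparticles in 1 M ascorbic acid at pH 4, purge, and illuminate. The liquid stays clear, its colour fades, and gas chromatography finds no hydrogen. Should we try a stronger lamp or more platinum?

First make the dye aggregate, because it needs restricted motion to work. Anion identity can outweigh ionic strength, and molar ascorbate can keep such dyes dissolved. Titrate sodium iodide into your actual mixture until fluorescence rises and plateaus, trying around 25 mM, and confirm particles by microscopy. Charge-diffuse iodide pairs with the headgroups and still allows platinum to make hydrogen. Illuminate the fresh suspension beside a control given water instead. Avoid annealing, which can cost roughly tenfold in activity. These figures rest on one dye family, so check them with yours.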